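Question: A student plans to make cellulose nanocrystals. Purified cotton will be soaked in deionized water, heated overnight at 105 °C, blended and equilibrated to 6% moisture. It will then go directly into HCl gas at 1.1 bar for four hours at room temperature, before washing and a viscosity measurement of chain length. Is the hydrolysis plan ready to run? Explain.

Model answer: Oven drying might seem to leave too little water for hydrolysis, but the 6% regained afterwards is sufficient.

The solid passes from heating to a reactive gas without a rinse. That can matter when an additive disappears more slowly than the solvent and is carried forward. Cellulose incompletely cured with urea and phosphate, for example, blackens irreversibly in HCl gas even when dry and white, probably because of urea residues. It needs two to three days at 105 °C to finish losing mass.

This cotton, however, meets only water. There is no additive to decompose, and clean cellulose tolerates the gas at room temperature. The student should keep the overnight drying, hydrolyze for four hours, flush out the gas and wash as planned.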